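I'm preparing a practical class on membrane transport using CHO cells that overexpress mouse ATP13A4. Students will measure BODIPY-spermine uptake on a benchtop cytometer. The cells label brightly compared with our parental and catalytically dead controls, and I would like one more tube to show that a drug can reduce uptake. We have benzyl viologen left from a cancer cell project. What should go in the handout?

Plan on methylglyoxal bis(guanylhydrazone), or MGBG, which competes for polyamine uptake. Have students pretreat with 10 µM for 30 minutes, add 1 µM probe for two hours, wash, and compare fluorescence with vehicle. Benzyl viologen can suppress native uptake in one line yet do nothing against overexpressed ATP13A4 in another, so your class might wrongly conclude that the transporter is idle. The overexpression evidence comes from one human cell background. Before printing the handout, try both compounds on your three lines, and look for dimmer, viable overexpressers with unchanged controls.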